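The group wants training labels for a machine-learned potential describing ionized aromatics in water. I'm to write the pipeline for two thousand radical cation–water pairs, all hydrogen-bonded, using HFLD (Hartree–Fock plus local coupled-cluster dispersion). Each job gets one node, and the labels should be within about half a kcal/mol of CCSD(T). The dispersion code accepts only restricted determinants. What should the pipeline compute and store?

One component has an input requirement, and the simplest design would make that the rule for everything. That's how a technical limitation in one place becomes a physical approximation in another. Automation then repeats it in every record, where it looks just like signal.

The component that would inherit the limitation is the Hartree–Fock interaction energy. Dispersion itself is almost indifferent to the reference. For this class of complex, quasi-restricted energies leave errors near 1 kcal/mol, and restricted open-shell ones about half that. The reason may be the spin polarization that both leave out, though this is unproven. With no established direction of error, I couldn't repair the labels with an offset, and the model would learn their faults.

So the reference energy will come from unrestricted Hartree–Fock (UHF), which typically gets within a few tenths here. If anyone objects that UHF fails for these complexes in MP2, they're right, but the failure doesn't extend to HFLD. Each job will run UHF on the pair and on both fragments in the full basis, and store the counterpoise-corrected difference. It will then build quasi-restricted orbitals solely for dispersion and add that term. It will also store ⟨S²⟩ for the pair and cation, provisionally flagging deviations above 0.2. Only flagged cases get the two restricted totals as well, with representative flagged and unflagged pairs checked against DLPNO-CCSD(T).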